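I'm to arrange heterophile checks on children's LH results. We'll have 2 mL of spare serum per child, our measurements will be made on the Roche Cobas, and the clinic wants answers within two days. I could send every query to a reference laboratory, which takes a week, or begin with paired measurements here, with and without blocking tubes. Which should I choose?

Running short of serum isn't a concern, since 2 mL comfortably covers both aliquots.

I do hesitate over adding antibodies to an antibody-based test, because a kit that binds the additive can give a new false signal. On Beckman Access/DxI, these tubes send some LH results up 2- to 40-fold, probably because the particles there recognise the blocker's mouse antibodies.

But that behaviour depends on the assay, and ours is the Cobas, on which the same treatment leaves LH essentially stable. I'll take the in-house route. I'll follow the tube instructions, run the two aliquots together, and flag changes beyond about 2.8 times our CV. A clear fall will support interference, and as always, I'll refer on any unchanged result that still contradicts the clinical picture.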